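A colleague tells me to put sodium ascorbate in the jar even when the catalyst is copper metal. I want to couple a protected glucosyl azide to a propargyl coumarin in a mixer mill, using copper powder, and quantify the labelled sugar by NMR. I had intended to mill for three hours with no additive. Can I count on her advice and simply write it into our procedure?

Her advice deserves a test on your compounds before it becomes procedure. It is dependable for a bulky tetraphenylethene azide and propiolamide milled over copper mesh in milligram amounts. Without ascorbate, that reaction delivers only about a tenth of the possible product in three hours, enough to make a good catalyst look useless. Ascorbate raises this about threefold, and eight hours with it gives more than twice as much again. You are changing both the reactants and the form of the metal, so your benefit could be large, small or absent.

First confirm that the glucosyl azide tolerates heat and impact, and remove any leftover sodium azide, which forms explosive compounds with copper. Then load four jars with 0.025 mmol of alkyne apiece and identical amounts of azide and powder. Give two of them 5.0 mg of sodium ascorbate, which is 1.0 equivalent. Stop one jar of each kind at three hours and the others at eight, and integrate against an internal standard.

Write in the additive and the extra hours wherever each plainly improves the yield, and replace the powder if neither eight-hour jar performs.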